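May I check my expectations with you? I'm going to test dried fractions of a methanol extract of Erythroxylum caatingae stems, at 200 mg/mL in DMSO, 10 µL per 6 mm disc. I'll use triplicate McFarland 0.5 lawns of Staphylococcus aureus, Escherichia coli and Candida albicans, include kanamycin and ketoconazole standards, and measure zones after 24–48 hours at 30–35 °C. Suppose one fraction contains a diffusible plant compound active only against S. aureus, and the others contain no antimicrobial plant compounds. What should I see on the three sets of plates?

Let's put the amounts on the board. Each disc gets 2 mg of fraction and about 10 µL of DMSO. Could the solvent itself clear the lawns, particularly Candida? We would need roughly several percent or more, sustained beyond the disc edge while the lawn grows.

In agar 4 mm deep, a 5 mm radius holds about 0.3 mL, giving roughly 3% DMSO. At a 10 mm radius we are below 1%, and across the plate about 0.04%. DMSO diffuses several millimetres in an hour or two, whereas the lawn takes many hours to form. The brief exposure near the disc therefore fades too quickly to leave an appreciable zone, which a DMSO-only disc would document.

Now we can ask whether the active compound gets diluted away too. If it makes up 1% of the fraction, we have 20 µg, comparable to an antibiotic disc. Spread through that 10 mm radius, it averages roughly 16 µg/mL. A reasonably potent, diffusible compound will give a zone, although a weak or scarce one would give only a narrow rim.

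So we should see what you would expect. On S. aureus, the active fraction gives a clear zone in all three replicates, while the other fractions show growth up to the disc, recorded as 6 mm or no inhibition. On E. coli and C. albicans, no fraction gives a zone. Assuming susceptible strains, kanamycin inhibits both bacteria but not the yeast, and ketoconazole inhibits C. albicans, possibly with a hazy edge.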